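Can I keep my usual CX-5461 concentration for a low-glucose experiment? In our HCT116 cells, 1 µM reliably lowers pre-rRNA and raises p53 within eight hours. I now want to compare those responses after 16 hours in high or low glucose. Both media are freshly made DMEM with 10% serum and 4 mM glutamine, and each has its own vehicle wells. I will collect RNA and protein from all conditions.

Yes, go ahead with 1 µM. Carrying a dose over becomes a problem when cells are short of glutamine. Then 1 µM can fail to lower pre-rRNA or raise p53, and something nearer 10 µM may be needed. Both of your media supply 4 mM glutamine, and removing glucose alone is not known to cause that resistance, so you have no reason to increase the dose or titrate afresh. Treat for eight hours as planned, express pre-rRNA and p53 relative to the corresponding vehicle wells, and compare the fold changes between glucose levels.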